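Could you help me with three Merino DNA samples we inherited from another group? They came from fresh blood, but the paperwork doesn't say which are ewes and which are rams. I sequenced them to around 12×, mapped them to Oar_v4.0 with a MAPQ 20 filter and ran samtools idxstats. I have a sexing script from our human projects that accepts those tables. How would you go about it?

Change the script's cutoffs first. Your reference puts ewes at roughly 0.74 of autosomal coverage on X, and rams at roughly 0.42, even at 12×. A human rule demanding more than 0.80 will miss a perfectly normal ewe.

Using reads divided by chromosome length, take X over each of the 26 autosomes, then calculate the ratios' mean ± 1.96 × SD/√26. Cutoffs should ideally come from your own clusters, but three animals are too few. Call intervals entirely above 0.65 XX and those entirely below 0.50 XY, and leave others open. These limits are tentative, so process a known ewe and ram alongside if you can.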